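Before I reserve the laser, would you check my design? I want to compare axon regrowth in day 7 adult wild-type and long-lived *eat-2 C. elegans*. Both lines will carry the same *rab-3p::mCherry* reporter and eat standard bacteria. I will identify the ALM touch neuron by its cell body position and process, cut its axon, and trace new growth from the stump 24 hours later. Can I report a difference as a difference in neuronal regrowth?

Yes, you can. Concern about *rab-3* applies when the promoter is the only evidence for which tissue is involved. For example, *rab-3p::sid-1*, meant to restore RNA interference only to neurons in *eat-2; sid-1* worms, makes their intestine respond too. A lifespan effect in those animals therefore cannot be credited to neurons alone.

You will identify ALM by its anatomy and follow a process attached to that cell. The reporter merely makes it visible. Fluorescence in another organ would not turn the traced axon into something else, and you are not using the promoter to knock down a gene.

Mount both genotypes the same way, cut at a fixed distance from the cell body, and keep the laser settings constant. Confirm each cut, let the worms recover, and collect image stacks at 24 hours. Trace the regrowth without knowing the genotype, treating each worm as one observation and repeating on separate days. Reserve the laser and report the comparison as ALM regrowth in the two genotypes.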